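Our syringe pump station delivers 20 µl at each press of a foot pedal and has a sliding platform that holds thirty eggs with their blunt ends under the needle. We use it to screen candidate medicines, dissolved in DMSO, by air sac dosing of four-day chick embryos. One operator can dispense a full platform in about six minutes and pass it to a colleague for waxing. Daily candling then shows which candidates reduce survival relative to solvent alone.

1. Load only one egg at a time. Filling the platform leaves dosed eggs upright for minutes, which is reported to increase deaths, probably because the embryo floats just under the solvent.
2. Prepare molten paraffin, labels and a rack that holds eggs sideways before starting, so that no dosed egg waits for supplies.
3. Randomise the eggs and alternate treatments, so that changes in pace cannot imitate toxicity.
4. Disinfect, drill and dispense, keeping the needle clear of the inner membrane because punctures also cause losses.
5. **Have your colleague seal the egg and lay it flat within seconds. Do not load another until it is down.** This prevents a queue at the wax.
6. Transport and incubate the eggs horizontally, which keeps the embryo away from the dosing site.
7. Qualify the station with solvent-injected and uninjected eggs, since the warning rests on experience without a controlled test. If solvent losses are well above a tenth by day 18, review delays and needle depth before lowering the volume.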